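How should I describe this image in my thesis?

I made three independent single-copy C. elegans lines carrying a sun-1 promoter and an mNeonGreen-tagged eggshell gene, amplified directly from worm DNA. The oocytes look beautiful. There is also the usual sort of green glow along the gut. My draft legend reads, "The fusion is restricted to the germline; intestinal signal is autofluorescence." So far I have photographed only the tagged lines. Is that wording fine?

You cannot support either half yet. Gut granules do fluoresce, but real fusion protein can sit alongside them. Amplifying from genomic DNA retained the gene's introns, and these may add intestinal expression to a germline promoter's pattern.

Photograph whole untagged worms beside all three lines, matching age and settings and including a long exposure. For each tagged animal, take mean gut intensity minus the untagged average. If the differences fall within control variation, write "no intestinal signal was detected above background." If they clearly exceed it, only in the mNeonGreen channel and across your lines, report probable intestinal fusion protein.

To find the source, use in situ hybridization against the tag's RNA, which helps distinguish local expression from protein taken up from elsewhere. Scan both intron strands for sites bound by intestinal GATA factors, then compare a version with those sites mutated, or with synthetic introns, at the same locus. Until then, call the introns a possible explanation, since motif matches alone prove little. None of this establishes where the native gene is expressed.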